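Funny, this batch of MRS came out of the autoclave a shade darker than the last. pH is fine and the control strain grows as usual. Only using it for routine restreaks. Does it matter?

Not for routine restreaks, so go ahead and use it. MRS is rich in glucose, which browns with the peptones during autoclaving, and a slightly longer run or slower cooldown is enough to change the shade. Normal pH and normal control growth are the checks that count.

If you'd like the next batch paler, stick to 15 minutes at 121 °C (or whatever the label specifies), use similar bottle volumes, and take it out once the cycle has safely finished. For agar, pour soon after it cools to about 50 °C. I'd only remake a batch if it came out much darker and smelled burnt, or the control grew poorly.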